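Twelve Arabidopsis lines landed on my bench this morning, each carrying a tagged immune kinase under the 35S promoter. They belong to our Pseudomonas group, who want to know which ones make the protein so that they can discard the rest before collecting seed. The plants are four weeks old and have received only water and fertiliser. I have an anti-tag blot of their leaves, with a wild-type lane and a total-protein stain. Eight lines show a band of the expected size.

Does this job need more than the blot? It would if I were explaining a phenotype in Pseudomonas-infiltrated leaves. There, 35S output may sink, persist or increase within about a day, and induction of the native gene can cancel a transcript advantage. Findings vary among labs for no known reason, so anyone making that claim should check their own infected leaves against infected wild type when they score the phenotype.

These plants have had only water and fertiliser, however, and the question is simply which lines express. No infection is present to alter the signal. A baseline blot answers that directly.

I will check the stain for even loading and transfer, make sure the band is absent from wild type, and confirm that the four blank lanes contain enough protein to count as negative. Provided those checks pass, I will keep the eight positive lines, note their relative band strengths and bag them for seed. The stock record will read, "Tagged protein detected in untreated leaves at four weeks."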